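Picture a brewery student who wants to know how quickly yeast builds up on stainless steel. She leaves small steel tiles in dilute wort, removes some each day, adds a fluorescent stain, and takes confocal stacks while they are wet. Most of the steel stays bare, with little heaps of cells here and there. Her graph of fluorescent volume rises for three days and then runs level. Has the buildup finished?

She cannot tell yet. Even on nearly bare steel, a heap may light up only on its outside, so cells can accumulate within it uncounted. Have her slice the biggest heaps vertically on screen, in XZ and YZ, and look for dark centers. Those could also be true holes, so she needs a second measurement. She should strip an unimaged half of each tile, disperse the cells, and count them per unit area. If counts keep rising while the heaps look hollow, she should trust the counts for growth and use the pictures for shape.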